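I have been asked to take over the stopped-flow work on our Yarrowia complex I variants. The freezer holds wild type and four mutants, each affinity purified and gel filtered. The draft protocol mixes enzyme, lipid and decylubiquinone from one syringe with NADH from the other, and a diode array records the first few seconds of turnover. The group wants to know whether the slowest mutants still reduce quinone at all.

I should load the second syringe with deamino-NADH, at 200 µM after mixing, and keep NADH for diagnostic shots only. Faster mixing cannot tell me which protein is consuming the donor. NDH2, the yeast's alternative dehydrogenase, can come through both purification steps and could supply a slow mutant's entire NADH signal. It essentially cannot use deamino-NADH.

Could I correct everything from one wild-type control? No, because each batch may carry a different amount. Subtracting piericidin traces is risky too, as a mutant might really be resistant.

So I need both donors, each with and without 1 µM piericidin A, for every batch. I will convert the linear slope of A340 − A380 using 4.81 mM⁻¹ cm⁻¹ and this cell's path length. Insensitive turnover seen only with NADH will point to NDH2, and I will check for its roughly 60 kDa band on SDS-PAGE.

Inhibited wild type with deamino-NADH sets my floor on this instrument. Anything at that floor gets recorded as undetectable, without scaling for enzyme content, which would only magnify background.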